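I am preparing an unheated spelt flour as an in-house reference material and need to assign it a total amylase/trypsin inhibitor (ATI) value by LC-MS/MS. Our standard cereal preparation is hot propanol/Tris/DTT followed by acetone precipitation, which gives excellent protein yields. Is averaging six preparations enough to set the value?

Averaging will not remove extraction bias. Despite excellent bulk yield, that preparation tends to under-recover wheat ATIs, especially 0.19, 0.53 and WASI, without improving the CM types. These proteins are salt-soluble, so expect a higher total from mild buffer. Extract 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8, 30 minutes, room temperature), then dry the pooled supernatants for reduction, alkylation and digestion. Findings vary between labs, and spelt may differ, so compare both preparations in replicate, ATI by ATI, before assigning your value.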